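A geneticist who gets three gene copies on every repeat of a PCR test naturally assumes there are three. Yet a variant under a primer can silence a fourth copy every time, giving a tidy, wrong integer.

Similarly, bacterial genomes of extreme base composition can lose whole gene clusters when assembly starts from short reads, possibly through library bias or collapsed repeats. Deep sequencing is no protection. Both methods consistently miss some sequences, and neither output announces the loss.

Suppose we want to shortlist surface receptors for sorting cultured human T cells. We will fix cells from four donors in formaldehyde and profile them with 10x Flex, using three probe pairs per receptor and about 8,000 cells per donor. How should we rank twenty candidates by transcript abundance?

Each probe pair must recognise its own sequence, as a primer does, and the gene total conceals failures, as an assembly does. A receptor with one working probe could read threefold below an equally abundant one with three, and miss the shortlist in every donor.

Flex probes for one gene can differ more than a hundredfold, for reasons still untested. On limited evidence, expect about 30% to yield under a fifth of their gene's best. Fortunately, the separate readings already exist. Open the raw probe-by-barcode matrix, keep real cells, and calculate each probe's mean across all donors, including zeros. Consider dropping probes below 0.2 of their gene's highest mean, averaging the rest in each cell, and then normalising. This has not been shown to improve accuracy, so rank by default sums too, and keep candidates that score well either way.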